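Things that coincide on one measured scale tend to be recorded as one thing, usually the thing expected. On a size-exclusion column, a compact or dissociating protein with six subunits can elute where four should, apparently confirming a four-subunit crystal structure. An independent mass measurement is needed to expose the error.

In magnetic resonance spectra, glycine and myo-inositol give nearly coincident signals. Habit assigns the peak to myo-inositol, although in mouse lumbar cord it is probably mostly glycine. Repeating either measurement just repeats the misassignment.

**Worked case**

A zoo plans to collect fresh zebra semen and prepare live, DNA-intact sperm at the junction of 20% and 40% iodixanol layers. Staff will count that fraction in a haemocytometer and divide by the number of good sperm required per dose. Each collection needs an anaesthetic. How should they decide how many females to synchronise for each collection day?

The schedule assumes that everything sharing a resting place is of one kind. Yet a density step, like a peak, merges whatever it cannot resolve. Intact sperm are the expected occupants, and damaged ones may be counted with them. The zoo would then overestimate its doses and prepare too many females.

In domestic stallions, dead and DNA-fragmented sperm float on 40% iodixanol, which provides only a cushion. Separation requires about 30% (1.163 g/ml). Zebra values need confirming before any schedule is fixed.

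Load a trial sample at 30% between 40% and 20%, using 2 ml of each, and centrifuge at 1,000 × g for 20 minutes. Collect the 20%/30% interface and compare its viability and fragmentation with those of the other bands. If it proves enriched, calculate doses from its count alone.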